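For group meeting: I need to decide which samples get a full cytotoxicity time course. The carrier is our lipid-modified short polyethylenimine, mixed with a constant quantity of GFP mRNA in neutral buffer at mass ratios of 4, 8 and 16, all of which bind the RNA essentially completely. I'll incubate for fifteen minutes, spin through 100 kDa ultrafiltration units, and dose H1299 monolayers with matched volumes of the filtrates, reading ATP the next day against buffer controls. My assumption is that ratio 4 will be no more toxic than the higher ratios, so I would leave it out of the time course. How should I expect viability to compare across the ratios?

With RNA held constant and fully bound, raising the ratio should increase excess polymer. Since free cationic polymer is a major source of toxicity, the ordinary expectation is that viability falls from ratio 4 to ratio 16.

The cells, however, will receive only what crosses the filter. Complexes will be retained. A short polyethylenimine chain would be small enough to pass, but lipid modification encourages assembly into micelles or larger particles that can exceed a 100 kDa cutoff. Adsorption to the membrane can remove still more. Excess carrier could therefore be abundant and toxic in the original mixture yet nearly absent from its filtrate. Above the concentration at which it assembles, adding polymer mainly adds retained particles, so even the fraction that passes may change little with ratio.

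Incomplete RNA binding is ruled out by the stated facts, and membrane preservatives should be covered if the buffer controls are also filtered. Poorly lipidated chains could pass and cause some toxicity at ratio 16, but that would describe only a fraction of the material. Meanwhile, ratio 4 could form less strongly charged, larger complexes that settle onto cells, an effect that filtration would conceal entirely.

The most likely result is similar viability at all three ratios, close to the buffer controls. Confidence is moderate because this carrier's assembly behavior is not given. Does that uncertainty leave any way for ratio 4 to be the worst sample? Large complexes could harm a monolayer by settling onto it, but they would have to reach the well first. Every sample here is a 100 kDa filtrate, so particles stay in the device whether or not they have aggregated. Measuring their size would not change the decision.

That leaves unbound polymer. With RNA fixed and fully bound, ratio 4 has the smallest surplus. If free chains pass readily, its filtrate should contain the least. If assembly or adsorption holds them back, the three filtrates become more alike. Neither case reverses the order.

Expect viability at ratio 4 to be at least as high as at 8 and 16, possibly with all three indistinguishable from buffer. Run the ATP assay as planned, passing the control buffer through the same type of unit, and leave ratio 4 out of the filtrate time course.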